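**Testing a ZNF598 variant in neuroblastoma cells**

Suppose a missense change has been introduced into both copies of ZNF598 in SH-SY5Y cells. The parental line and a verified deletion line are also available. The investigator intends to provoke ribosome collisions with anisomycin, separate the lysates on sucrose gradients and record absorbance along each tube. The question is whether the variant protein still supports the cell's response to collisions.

Most people would first look for the halfmer shoulders to disappear, reasoning that without ZNF598 there should be no split ribosomes to leave a lone 40S on the mRNA. However, halfmers can persist in anisomycin-treated SH-SY5Y cells that lack ZNF598 altogether, so a dead variant could pass as functional. These halfmers may carry stalled initiation complexes, and a trace cannot identify where an extra 40S came from.

Loss of ZNF598 shows in these cells as a suppressed shift from polysomes into both 60S and 80S. The shift probably reflects splitting of collided ribosomes, although repressed initiation followed by runoff could contribute. Measure it as follows.

1. Treat parental, variant and deletion cells with 500 nM anisomycin over a time course. Include untreated controls for each line.
2. Layer the lysates on 10–50% sucrose containing 150 mM KCl, 5 mM MgCl₂ and 100 µg/ml cycloheximide. Spin for 3 hours at 36,000 rpm and 4°C in an SW-41Ti rotor.
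3. Quantify polysomes, 80S and 60S. Report halfmers separately.
4. Compare the untreated profiles. If they differ, a workable check on elongation is a 2 µM harringtonine time course followed by 7.5 µg/ml puromycin for 15 minutes.
5. Calculate each signal's change from untreated, Δ. Look for a smaller polysome fall and smaller 60S and 80S rises in the deletion line, without assuming that they vanish.
6. Retain only signals that clearly separate parental from deletion cells. This choice matters most, because a signal shared by both controls cannot classify the variant.
7. For a single number, try averaging 100 × (Δparental − Δvariant)/(Δparental − Δdeletion) across those signals. The score is unvalidated and should not be assumed linear with activity.

If the variant's shift reproducibly resembles that of the deletion line, conclude that it is impaired in this response, even when its halfmers remain.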